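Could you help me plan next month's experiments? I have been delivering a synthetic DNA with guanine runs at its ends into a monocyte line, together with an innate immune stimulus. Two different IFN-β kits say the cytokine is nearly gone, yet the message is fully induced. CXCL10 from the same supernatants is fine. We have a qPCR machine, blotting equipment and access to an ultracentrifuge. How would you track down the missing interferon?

Book the ultracentrifuge and find out whether your cells are still making protein. CXCL10 cannot tell you, because it can escape the broad translational shutdown that such DNA provokes in monocytes. A third kit would leave that possibility untested.

Prepare stimulated cultures with your DNA or the same mass of a version with terminal guanines changed to thymines. Keep an untreated culture, and score viability in all three.

At about eight hours, freeze ribosomes in place with 100 µg/ml cycloheximide. Spin cytosolic extracts on 10–50% sucrose gradients and look for lost polysomes in the 254 nm trace.

Next, ask which messages still carry ribosomes. Divide each gradient into about four fractions, adding identical amounts of foreign RNA before extracting. From RT-qPCR, compute 2^(Ct_spike − Ct_target) and scale each transcript's values to sum to one. Escape appears as CXCL10 gaining in heavy fractions while IFNB1 retreats to light ones.

While you wait for the rotor, pulse cells at six hours with 1 µg/ml puromycin for ten minutes and immunoblot for it against total protein. That reports overall synthesis only.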